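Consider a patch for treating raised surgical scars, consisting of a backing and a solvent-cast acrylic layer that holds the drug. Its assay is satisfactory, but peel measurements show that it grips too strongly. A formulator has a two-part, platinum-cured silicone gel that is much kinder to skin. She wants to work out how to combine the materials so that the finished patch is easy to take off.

Simply laminating cured gel overlooks that peeling separates the weakest interface. The silicone must therefore grip acrylic more strongly than skin. Once cured, it probably releases readily from both, whereas liquid can wet and anchor. It follows that she should coat the acrylic with uncured silicone, then heat both, starting at 80 °C for 20 minutes. Because crosslinking now happens against possible inhibitors, she needs residual solvent below 1% and ample silicone, about 15–20 mg/cm², with 10 being borderline. The mechanism is unproven, so she should peel samples and check for residue.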